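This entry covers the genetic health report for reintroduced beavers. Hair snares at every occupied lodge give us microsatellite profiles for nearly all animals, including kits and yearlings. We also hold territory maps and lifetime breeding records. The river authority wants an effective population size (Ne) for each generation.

Most people first remove relatives across long stretches of river, expecting COLONY's Ne to rise. It can instead fall by a third or more.

1. Thin first-degree relatives only within one territory's length, because wider thinning may discard neighbouring breeders.
2. Rerun at shorter and longer distances, because the evidence is thin and comes from wolves.
3. Favour the distance tracking Ne = (kN − 1)/(k − 1 + V/k), because demography provides an independent check. N counts territorial adults, and k and V are the mean and variance of territory-winning offspring per completed life.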